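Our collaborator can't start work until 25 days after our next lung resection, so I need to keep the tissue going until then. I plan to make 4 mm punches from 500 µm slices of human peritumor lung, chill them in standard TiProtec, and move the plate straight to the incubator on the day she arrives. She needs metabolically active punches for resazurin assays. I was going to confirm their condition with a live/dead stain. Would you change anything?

Human lung punches stored cold for three to four weeks and rewarmed in their storage solution reduce less resazurin when TiProtec contains its iron chelators. The gap is about fivefold by four weeks. Your stain can miss it, since intact membranes and working esterases do not tell you how much reducing activity remains. The main change, then, is to leave out both deferoxamine and LK 614.

Let the fresh punches rest in culture medium overnight. For a baseline, put three punches in individual wells, each with 5 µL Alamar Blue in 445 µL warm phenol-red-free DMEM/F-12. After 2 h of shaking at 37 °C, read fluorescence at 560/590 nm and subtract tissue-free blanks.

When your collaborator arrives, allow 3 h at 37 °C in the storage liquid, then run the same assay alongside your stain and divide by baseline. Tell her to plan for roughly half of fresh activity.

For the intervening 25 days, keep the punches at 4 °C in 500 µL chelator-free TiProtec plus 1% penicillin/streptomycin, with no solution changes.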